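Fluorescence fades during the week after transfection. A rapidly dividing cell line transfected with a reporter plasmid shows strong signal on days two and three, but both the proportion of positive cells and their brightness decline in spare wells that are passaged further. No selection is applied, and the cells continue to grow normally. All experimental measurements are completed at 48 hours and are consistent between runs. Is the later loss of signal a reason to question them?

No. This is the normal course of a transient transfection, and it doesn't undermine measurements completed at 48 hours.

Most reporter plasmids don't replicate in mammalian cells, so each division shares the remaining copies among more cells, while some DNA is also degraded or silenced. The fluorescent protein already made is diluted too. With a doubling time of about 24 hours, five more days of growth means roughly a 32-fold dilution of plasmid from division alone. Cells therefore get dimmer, and the positive fraction falls as they drop below the detection threshold. Without selection, nothing enriches the rare cells that integrate the plasmid.

Your measurements fall within the period of strong expression and agree between runs, so carry on as you are, keeping the harvest time, seeding density and DNA amount consistent. You would only need a different approach if a future experiment required expression beyond about three or four days, in which case a selected stable pool, made by lentiviral transduction or a transposon system, would be the usual choice.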